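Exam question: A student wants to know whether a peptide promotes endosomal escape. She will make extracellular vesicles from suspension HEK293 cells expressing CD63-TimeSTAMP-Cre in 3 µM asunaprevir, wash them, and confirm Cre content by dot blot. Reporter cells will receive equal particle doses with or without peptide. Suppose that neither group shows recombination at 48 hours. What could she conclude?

Model answer: The readout lies downstream of a release step that is switched off during manufacture and never shown to switch on again. Withdrawal of an inhibitor is no proof of recovery, particularly when the enzyme has since moved into a different compartment. If release fails, its failure is easily blamed on a later step.

Here release means cleavage of Cre from CD63. Vesicles produced in asunaprevir hold almost exclusively intact fusion, even after washing and prolonged warming. The explanation is unknown. A dot blot counts that fusion as Cre, although it remains membrane-bound. She can therefore conclude little about escape, and risks rejecting a useful peptide.

She should remake the vesicles with no asunaprevir at any stage, harvesting at about 48 hours. These contain free Cre, apparently because cleavage is slow enough to let some fusion load. Whatever fraction is cleaved at isolation should be regarded as final, and a western blot should replace the dot blot to separate free Cre at 38 kDa from fusion near 100 kDa.

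Better still, she could use a DnaB mini-intein linker with C1A and S155D. It supplies more free Cre and, unlike TimeSTAMP, is known to support delivery when escape is assisted. She should test her peptide on those vesicles, with about 50 µM chloroquine as a positive control and a check on viability.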